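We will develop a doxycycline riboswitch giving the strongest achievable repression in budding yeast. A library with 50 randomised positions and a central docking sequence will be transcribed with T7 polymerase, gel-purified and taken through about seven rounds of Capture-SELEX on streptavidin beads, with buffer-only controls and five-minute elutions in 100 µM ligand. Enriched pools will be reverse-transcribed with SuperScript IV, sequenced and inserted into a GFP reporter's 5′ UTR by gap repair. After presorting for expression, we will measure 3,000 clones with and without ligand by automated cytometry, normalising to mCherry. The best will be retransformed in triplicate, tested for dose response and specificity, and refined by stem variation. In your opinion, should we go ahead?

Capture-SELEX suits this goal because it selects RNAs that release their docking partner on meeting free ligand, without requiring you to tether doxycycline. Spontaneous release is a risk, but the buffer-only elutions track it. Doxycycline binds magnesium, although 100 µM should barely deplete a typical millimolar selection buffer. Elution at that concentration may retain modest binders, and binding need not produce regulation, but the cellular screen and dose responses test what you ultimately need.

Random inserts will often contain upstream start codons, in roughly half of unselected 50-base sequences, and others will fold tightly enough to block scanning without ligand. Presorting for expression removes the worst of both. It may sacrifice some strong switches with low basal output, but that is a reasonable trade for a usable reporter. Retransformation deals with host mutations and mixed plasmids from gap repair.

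That should deliver working switches, but could the strongest be lost before it reaches yeast? To be eluted, an RNA must first pair with the capture oligonucleotide. One that folds its docking sequence into its own structure will load poorly and be washed away in every round. Nothing about blocking a ribosome requires an exposed docking sequence, and a stable, largely preformed aptamer might repress very well. Screening 3,000 clones cannot recover it once it has been depleted.

I cannot say how often the winner falls in that class, but you want maximum repression and have the capacity to look. I would split the library and add about ten rounds of selection on a doxycycline column, eluting with free drug and keeping the arms separate. Columns do not reward switching, so most clones may be inactive. Once capture hits start repeating, spend the remaining screen on individual clones from late column pools, looking for rare outliers even if the median is flat.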